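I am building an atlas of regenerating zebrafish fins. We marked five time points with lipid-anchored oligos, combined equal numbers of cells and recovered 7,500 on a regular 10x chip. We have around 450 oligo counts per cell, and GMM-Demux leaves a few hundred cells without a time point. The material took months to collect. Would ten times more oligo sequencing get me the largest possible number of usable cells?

The number of droplets holding two cells is settled on the chip, and sequencing cannot change it. The number that GMM-Demux or HTODemux reports can nevertheless grow once depth passes an optimum. You could pay to rescue a few negatives and lose more cells as false doublets.

About 100 counts per cell usually suffices unless the library is noisy, so try deMULTIplex2 or CellBouncer's demux_tags on your existing data. Judge the output against your loading. You expect 7.5 × 0.8% = 6% doublets overall, and four fifths of them span time points, giving 4.8%.

A result far below that is also suspect. If you try hashSolo, or hashedDrops with a lowered confidence threshold, real doublets may enter the atlas as singlets. Default hashedDrops can instead leave many good cells unlabelled, so count those as well.

Support for the depth effect is narrow, and no universal optimum is known. To see how your fins behave, thin the reads in triplicate to several fractions between 0.1% and 50%, and plot doublet calls against depth for two callers. Repeat this if you do resequence.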